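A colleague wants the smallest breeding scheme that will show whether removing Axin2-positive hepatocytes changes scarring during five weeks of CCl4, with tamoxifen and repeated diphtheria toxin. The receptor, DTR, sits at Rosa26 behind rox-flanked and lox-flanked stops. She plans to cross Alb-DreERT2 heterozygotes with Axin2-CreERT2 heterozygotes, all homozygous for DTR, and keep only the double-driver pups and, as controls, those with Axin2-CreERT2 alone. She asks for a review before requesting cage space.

Mice with Alb-DreERT2 and this kind of DTR allele can scar without any subset driver. In the p16 version of the system, four weeks of CCl4, tamoxifen and toxin give them very mild fibrosis in zones 1 and 2. The remaining stop may leak, or Dre may sometimes excise it. If her mice do likewise, her Dre-negative controls will miss that collagen and she will blame it on losing Axin2-positive cells.

Her cross already yields the control I would try first: a quarter of the pups will have Alb-DreERT2 and DTR without Cre. Given tamoxifen and toxin exactly like the double-driver quarter, they should make the fairer baseline at no extra breeding cost.

From the first litters, she should run a few of these through all five weeks, half on toxin and half on vehicle, beside toxin-treated Dre-negative mice, and score Sirius red blind by zone. If the background nears her expected effect and is worse with toxin, she should try a lower dose and recheck fibrosis and clearance.

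I recommend keeping the cross, retaining the Dre-only pups as her main controls, and budgeting a few Cre-only pups for the pilot.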